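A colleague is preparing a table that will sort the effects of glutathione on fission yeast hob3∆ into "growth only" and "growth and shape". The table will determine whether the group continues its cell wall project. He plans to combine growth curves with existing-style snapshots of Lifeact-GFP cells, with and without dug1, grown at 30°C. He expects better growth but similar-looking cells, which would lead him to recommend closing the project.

A "growth only" entry would wrongly exclude a shape effect and could close the project for a bad reason. Glutathione narrows untagged hob3∆ dug1∆ to around wild-type width, even though the tagged strain shows no visible change. Lifeact may leave little defect to repair, or snapshots may miss changes in the wall and septum.

The shape column needs measurements from untagged wild type, hob3∆ and hob3∆ dug1∆. He should grow three biological replicates of each in liquid EMM2, with and without 1 mM glutathione, for 16 hours at 30°C. After calcofluor staining, he should measure width at the septum, score septum shape and intensity separately, and enter untreated minus treated width.

The two mutants need separate rows, because cells that retain the degrading enzyme Dug1 do not narrow. Each row must use its own untreated baseline, as the deletion alone removes much of the defect. The group should hold its decision on the wall project until the table contains these values.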